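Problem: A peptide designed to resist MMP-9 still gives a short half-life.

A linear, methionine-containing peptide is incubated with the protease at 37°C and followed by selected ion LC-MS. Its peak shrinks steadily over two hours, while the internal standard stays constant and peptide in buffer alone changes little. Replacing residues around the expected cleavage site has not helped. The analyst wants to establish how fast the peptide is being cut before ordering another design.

The usual calculation treats all parent loss beyond the buffer control as proteolysis, but oxidation also removes parent signal while leaving the backbone whole. It can affect nearly half the peptide in this time. A steady control does not exclude it, because oxidation may vary with the enzyme preparation. That link is poorly characterized, so examine the digests themselves.

To fix the measurement, reinject the initial and final aliquots in full-scan mode. Search for fragments and for peaks lying 15.999/z above the parent per added oxygen, where z is the charge. Sulfoxides generally appear ahead of the parent. Add every full-length form to the ion list and rerun all time points using consistent charge states.

Combine the unmodified and oxidized areas, divide by the internal standard area, and scale time zero to 100%. If the decline disappears, no fragments form and the enzyme cleaves a known substrate, the design appears resistant. If a decline remains with growing fragments, fit that curve. If it remains without fragments, check response differences with an oxidized standard, then adsorption and other modifications.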